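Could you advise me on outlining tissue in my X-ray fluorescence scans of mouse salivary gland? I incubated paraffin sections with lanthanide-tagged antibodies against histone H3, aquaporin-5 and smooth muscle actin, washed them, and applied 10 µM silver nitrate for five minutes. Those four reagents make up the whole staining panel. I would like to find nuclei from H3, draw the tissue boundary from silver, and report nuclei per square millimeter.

These maps arise when the beam excites metals in the section and each element emits X-rays at characteristic energies. They show where each metal settled, whether or not it bound its intended target.

That matters when silver nitrate follows an iridium DNA intercalator, because the two can precipitate as flakes that imitate nuclei and contaminate both channels. Your nuclear signal comes from an antibody, and your sections contain no iridium, so that problem cannot arise. Go ahead with the silver outline.

1. Fit the spectra to obtain elemental maps, and inspect them for folds, tears and debris as usual.
2. Threshold silver against a blank part of the support to make a tissue mask, excluding damaged areas.
3. Segment nuclei from H3 within the mask, and check a few fields by eye for merged or missed nuclei.
4. Multiply the number of mask pixels by the pixel area in square millimeters, and divide the nuclear count by the result.

Use the same rules for every section so that the densities are comparable.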